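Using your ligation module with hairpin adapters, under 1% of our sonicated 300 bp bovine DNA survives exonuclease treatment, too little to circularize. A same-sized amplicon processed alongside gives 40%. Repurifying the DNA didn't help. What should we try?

Try enzymatic fragmentation, such as KAPA HyperPlus, which can give much better recovery than sonication. Your amplicon shows that the ligase and adapters work, so the likeliest cause is ragged or damaged ends. Both need a hairpin to survive, so ligation losses are squared. Use EDTA-free DNA and a short time course to reach 300 bp.

With either method, run fresh end repair, including phosphorylation, and dA-tailing before ligation, since the ligation module does neither.

Next, check whether you used more bovine DNA than amplicon, leaving adapter limiting. One microgram at 300 bp is about 5 pmol, so allow 50 to 100 pmol of adapter.

Sonication can also leave nicks that admit exonuclease, which calls for gentler shearing or a nick repair mix.

The gain from switching is uncertain, so compare enzymatic fragments against sonicated ones with and without nick repair, matching the amplicon's input. Check fragment sizes before exonuclease digestion: no adapter shift implicates the ends, while a shift with poor survival suggests nicks. If all fail, start from a fresh, intact extraction.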